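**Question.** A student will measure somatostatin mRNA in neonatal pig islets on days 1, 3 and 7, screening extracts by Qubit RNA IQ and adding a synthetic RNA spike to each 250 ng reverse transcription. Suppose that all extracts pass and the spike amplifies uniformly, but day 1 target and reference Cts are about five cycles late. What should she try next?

**Model answer.** Inhibitor carryover is the natural suspect, but it should delay the spike too.

The remaining assumption is that passing a proxy test makes the starting material usable. Proxies fail when damage spares the property they measure, and troubleshooting then heads in the wrong direction.

IQ reports dye binding, which ribosomal fragments might retain, whereas PCR needs an unbroken stretch of template. At perfect efficiency, five cycles means 32 times less of it. Breakdown, probably by acinar RNase, could thus be misread as low expression in young cultures.

She should examine the remaining RNA by electrophoresis. Although evidence is sparse, IQ can look satisfactory for badly degraded islet RNA and cannot clear it unvalidated. Day 1 material should be presumed degraded, with a variable RNA integrity number (RIN) around 3. She should plot raw reference Ct against RIN, where degradation should show up as late Cts at low RIN. Samples below 5 should be dropped, and if that removes day 1, she should compare days 3 and 7, provided their RINs are adequate and alike.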